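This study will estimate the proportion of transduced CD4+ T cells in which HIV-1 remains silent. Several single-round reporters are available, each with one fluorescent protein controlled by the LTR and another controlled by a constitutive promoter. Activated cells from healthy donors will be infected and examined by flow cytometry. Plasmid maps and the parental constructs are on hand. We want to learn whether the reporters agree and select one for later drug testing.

The primary estimate will come from reporters whose constitutive cassette follows the second tat and rev coding exons, although this sacrifices Nef. Reporters with a cassette between the exons will be analyzed separately, because that position can lower Tat and Rev enough to manufacture latency. Pooling the designs could therefore inflate the estimate.

Evidence for this effect is limited and mixed, so we will verify it locally. Each reporter and its parent will be transfected in parallel, and tat/rev RNA will be measured relative to gag, jointly and individually. Low levels combined with poor PMA/ionomycin responses will flag a suspected defect. We will follow up by supplying Tat and Rev separately in trans.

The outcome will be the active fraction, defined as double-positive cells divided by all constitutive-marker-positive cells. Because it climbs with inoculum, a single dose cannot rank constructs fairly. We will plot a dose series against total infection and compare only overlapping ranges, using Deming regression because both axes carry error. Sampling will continue through day nine to distinguish delayed expression from lasting silence.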